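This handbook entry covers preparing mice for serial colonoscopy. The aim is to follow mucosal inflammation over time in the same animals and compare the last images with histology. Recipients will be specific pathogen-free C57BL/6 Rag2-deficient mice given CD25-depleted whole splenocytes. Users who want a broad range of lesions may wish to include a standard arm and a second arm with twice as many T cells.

1. Give the standard arm 20 million cells intravenously. This delivers about 3 million CD4+CD25− cells and produces severe colitis.
2. Do not create the second arm by doubling that suspension. At 40 million, you will be imaging normal mucosa. The enlarged conventional CD4 population, together with B cells and undepleted CD25−Foxp3+ cells, prevents disease, and all three are necessary.
3. Prepare that arm by depleting both B220+ and CD25+ cells, then counting out 20 million. With B cells gone, the higher T cell load causes colitis. Six million enriched CD4+CD25− cells also work.
4. Record the arms as different preparations. They differ in B cell content as well as T cell number, so they do not form a simple dose series.
5. Inspect animals closely between imaging sessions and apply preset humane endpoints. The standard dose is lethal to most by four to five weeks, and rising weight does not exclude severe disease.
6. Finish imaging by day 28 to limit losses, and submit every colon for blinded scoring.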